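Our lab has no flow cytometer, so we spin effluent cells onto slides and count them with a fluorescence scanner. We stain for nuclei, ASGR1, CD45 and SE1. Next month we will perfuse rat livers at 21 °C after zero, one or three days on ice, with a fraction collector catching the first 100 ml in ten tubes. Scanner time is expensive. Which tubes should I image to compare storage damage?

The cells on a slide are those that left the liver intact while that tube was filling, and their timing depends on injury. Moderately damaged livers shed many hepatocytes immediately, whereas severely damaged ones yield theirs later. Even pooling all ten tubes could therefore make three days on ice look gentler than one. A scanner inherits this reversal just as a cytometer would.

Spend your imaging time on a later sample. After those tubes have filled, close the circuit and recirculate about 400 ml for three hours, using identical pressure limits throughout. Mix and collect the reservoir before adding any fresh fluid. Pellet the cells at 200 g within an hour and prepare your slides. Count whole nucleated cells that carry ASGR1 but neither CD45 nor SE1, divide by all whole nucleated cells, and multiply by 100. Give absolute numbers as well, since total shedding drops with injury.

Support for this readout is limited, so compare groups only, and confirm that your slide scores climb with AST and fall with bile output.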